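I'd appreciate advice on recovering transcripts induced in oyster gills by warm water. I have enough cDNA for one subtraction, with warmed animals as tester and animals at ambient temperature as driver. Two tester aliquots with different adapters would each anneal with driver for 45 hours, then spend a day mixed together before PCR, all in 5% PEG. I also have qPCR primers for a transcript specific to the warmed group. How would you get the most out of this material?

The usual way to reduce background is to anneal longer and leave the buffer alone, but that can cost you the whole library. With embryonic stem cell cDNA, nothing amplifiable remains once the first hybridization passes about 18 hours if PEG is held at 5%.

I would try 15% PEG for the second hybridization on half your material. After the 45 hours, combine the aliquots without another denaturation and split the mixture evenly. For each 4 µl, give one tube 1 µl of 55% PEG and the other 1 µl of an otherwise matching 5% solution. Incubate both for 24 hours and amplify them identically. Measure product yield, and use your primers to compare enrichment.

Is this certain to work? In the stem cell system you can rely on the increase to permit amplification after 45 hours and to improve enrichment. Oyster cDNA may have a different time limit and respond differently, so here it is worth trying with the paired tube as your check. Build your library from whichever tube gives usable product with the stronger enrichment.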